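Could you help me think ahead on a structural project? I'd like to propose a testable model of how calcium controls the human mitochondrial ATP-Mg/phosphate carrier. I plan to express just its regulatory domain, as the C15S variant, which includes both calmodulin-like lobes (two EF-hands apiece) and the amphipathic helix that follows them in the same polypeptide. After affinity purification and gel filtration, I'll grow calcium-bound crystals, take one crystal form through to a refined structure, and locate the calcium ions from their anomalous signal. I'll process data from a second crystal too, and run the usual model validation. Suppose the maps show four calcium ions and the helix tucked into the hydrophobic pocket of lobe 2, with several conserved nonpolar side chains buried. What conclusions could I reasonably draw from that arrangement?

It helps to follow the protein from lysis to the beam. During purification, its EF-hands gain or lose calcium according to the buffer, and the helix probably docks and undocks many times. It then spends days in a concentrated, calcium-containing drop before being cooled. Four anomalous peaks in the EF-hand loops would show that it is still calcium-loaded when measured, although they would not tell you which sites fill during a cytosolic calcium pulse.

Could precipitant or neighbouring molecules push the helix into a pocket it would otherwise ignore? Packing can choose between weakly favoured arrangements, but here it would have to create a whole buried interface using precisely the conserved side chains. Calcium-loaded, calmodulin-like lobes normally bind amphipathic helices, and this helix is tethered beside the pocket, at an effective concentration of very roughly millimolar. The molecule has both the means and the opportunity to dock long before it meets a lattice, so an artefact is unlikely. You can inspect the linker density and symmetry contacts during refinement, bearing in mind that a second crystal of the same form shares the same packing.

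What your protein never encounters is the carrier domain or the membrane. Either might compete for the helix, particularly when calcium falls. That leaves the resting state open, but does little to undermine the calcium-bound arrangement.

You could reasonably conclude that all four EF-hands can bind calcium, and that calcium-loaded lobe 2 holds its own downstream helix much as calmodulin holds a target peptide, through an interface likely to matter functionally. Since calcium activates transport, a good model is that it sequesters the helix, whereas calcium loss closes the pocket and frees the helix to inhibit the carrier. Present release and inhibition as predictions. Pocket mutations that weaken docking should reduce calcium activation of the reconstituted full-length protein, while removing the helix should give calcium-independent transport if it is the inhibitory element.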